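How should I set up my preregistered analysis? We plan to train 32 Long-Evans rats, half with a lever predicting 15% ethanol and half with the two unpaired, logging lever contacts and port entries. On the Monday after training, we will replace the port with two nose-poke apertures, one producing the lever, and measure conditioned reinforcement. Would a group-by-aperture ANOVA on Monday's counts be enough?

That model rests everything on the animals' first encounter with a new task. Counts taken then can reflect investigation of the equipment and incomplete learning as well as the value of the outcome, so a real preference may not yet show.

On Monday, your paired rats may poke both holes about equally. Averaging sign-trackers, which engage the lever in training, with the other paired rats could shrink the difference further. You would be committed to reporting no evidence of reinforcement for a cue that might support it by Wednesday.

With ethanol cues, preference can appear only in the second and third tests, or not until the fourth, and only in sign-trackers. Exploration is an unproven explanation, and brief habituation doesn't ensure a first-day effect. Results are also mixed across laboratories: the delay comes from one, while food cues elsewhere commonly work in a single session.

Check your own timing by registering four daily tests without ethanol, Monday to Thursday. Define reinforcement as active minus inactive pokes in paired rats, less the same difference in unpaired rats. Analyse group, aperture and session together, with comparisons named beforehand and corrected for multiple testing. Include sign-trackers against the other paired rats, classified from training data. Finally, plot both apertures for every day, because a preference can emerge and fade before Thursday.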